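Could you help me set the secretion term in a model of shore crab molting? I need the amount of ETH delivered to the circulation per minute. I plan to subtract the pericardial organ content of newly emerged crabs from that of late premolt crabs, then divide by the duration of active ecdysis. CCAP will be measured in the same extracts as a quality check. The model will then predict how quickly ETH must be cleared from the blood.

Your subtraction counts every bit of ETH left in the carcass of a newly emerged crab as secreted, and your only safeguard is a peptide with a different distribution. Most ETH boutons occupy the anterior and posterior bars beside the branchiocardiac veins, while CCAP extends throughout the organ. Incomplete intermolt organs can return only about 5% of the usual ETH, most likely through loss of those bars. The size of any error around the molt is unsettled, so you cannot apply a correction factor, and it would carry straight into your clearance estimate.

1. Test the quality check. Remove both organs intact from three to five intermolt crabs. Leave one whole, and cut its partner into the regions by the veins and the remainder. Assay ETH and CCAP in all three extracts, and see whether the pieces sum to the whole. If the remainder keeps CCAP but loses ETH, CCAP cannot vouch for your dissections.

2. As a first remedy, examine each experimental organ before extraction and exclude incomplete ones by anatomy, never by assay value. Rely on a reference only if it tracks ETH loss in step 1 or shares its location in double immunolabeling.

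3. Sample hemolymph at closely spaced stages. ETH climbs during active ecdysis, reaches low nanomolar levels just before emergence finishes, and is back at baseline within two hours. Confirm co-elution with synthetic ETH by HPLC, since nonspecific immunoreactivity probably inflates titers. This demonstrates release, but gives neither its source nor the fraction released.

4. Decide what enters the model. It remains unproven that these stores fall at ecdysis at all. With organs verified as complete at both stages, use any difference as a net loss from the store. Without that verification, even if CCAP is constant, list the recovered amounts, leave secretion as an unknown parameter, and derive no clearance rate from the organs.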